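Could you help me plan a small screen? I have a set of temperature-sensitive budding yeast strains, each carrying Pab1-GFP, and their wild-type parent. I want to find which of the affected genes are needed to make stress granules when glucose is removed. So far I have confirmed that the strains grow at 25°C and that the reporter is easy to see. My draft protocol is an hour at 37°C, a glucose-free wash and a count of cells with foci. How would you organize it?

Each count will reflect two things that warming does: it disables the mutant protein, and it changes the cell's own ability to respond. An hour at 37°C can suppress granules even in wild type. Harmless alleles then look defective beside unheated cells, while real defects disappear beside an equally suppressed parent. The most useful change is to cut your hold to about 10 minutes.

1. Pilot the full procedure below on the parent, with holds of 0, 10, 20, 30 and 60 minutes. Define induction as the percentage of starved cells with foci minus that of fed cells. Accept only holds that leave it close to the unheated value. Finding no foci in heated, fed cells does not rule out suppression.
2. Grow each mutant and the parent to mid-log phase at 25°C, and divide the cultures.
3. Keep one portion at 25°C. Resuspend the other in glucose medium already at 37°C, and hold it for 10 minutes.
4. Wash samples from each into medium with or without glucose, at that portion's temperature, for another 10 minutes. Staying warm should limit protein recovery, though it adds heat exposure.
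5. Image at once, and score at least 100 cells per condition blind in each of three biological replicates.
6. Test for a genotype-by-temperature interaction. A hit loses substantially more induction on warming than the parent does.

If the parent makes few granules, use a shorter or cooler hold. Do not starve for longer, because granules can start resolving by 30 minutes and slow mutants may catch up.

Some alleles will survive a brief shift, so retest negatives after an hour at 33°C, or use a repressible promoter with about 2.5 hours of doxycycline. They remain inconclusive until you confirm loss of protein or activity. These timings rest on limited work in rich medium, so let your pilot decide.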